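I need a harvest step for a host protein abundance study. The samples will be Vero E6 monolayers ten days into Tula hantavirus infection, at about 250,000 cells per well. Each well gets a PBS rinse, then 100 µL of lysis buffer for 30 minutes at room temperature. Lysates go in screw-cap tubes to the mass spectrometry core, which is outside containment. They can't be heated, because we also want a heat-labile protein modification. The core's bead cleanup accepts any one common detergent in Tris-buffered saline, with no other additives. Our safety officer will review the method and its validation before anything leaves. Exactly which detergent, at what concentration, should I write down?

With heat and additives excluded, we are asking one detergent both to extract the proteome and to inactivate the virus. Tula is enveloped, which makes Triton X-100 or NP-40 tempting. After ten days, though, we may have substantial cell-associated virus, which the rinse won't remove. Knowing that the virus is enveloped and cell-associated doesn't tell us which detergent will finish it off. Can we rank the candidates by their chemistry? We would put SDS first and expect Triton and NP-40 to behave alike, and nothing in the stated facts would make us suspicious of either guess.

Both turn out to be unreliable, something that only experiments on infected cells revealed. After 30 minutes without heat, Tula tends to survive in monolayers lysed with 1% SDS or 1% Triton X-100, yet tends to be undetectable after 0.5% NP-40. We have no established explanation, and the evidence is too thin to extend to other concentrations or to replace a test on our own wells. NP-40 will extract some host proteins less completely, a cost worth accepting for tubes leaving containment.

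Write down 0.5% NP-40 in Tris-buffered saline for the full 30 minutes. Surviving virus remains a risk, so the safety officer should first see that equally infected wells, lysed and cleared of detergent, yield no viral antigen on passage in fresh cells. Run a low-dose spike alongside to make that negative meaningful.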